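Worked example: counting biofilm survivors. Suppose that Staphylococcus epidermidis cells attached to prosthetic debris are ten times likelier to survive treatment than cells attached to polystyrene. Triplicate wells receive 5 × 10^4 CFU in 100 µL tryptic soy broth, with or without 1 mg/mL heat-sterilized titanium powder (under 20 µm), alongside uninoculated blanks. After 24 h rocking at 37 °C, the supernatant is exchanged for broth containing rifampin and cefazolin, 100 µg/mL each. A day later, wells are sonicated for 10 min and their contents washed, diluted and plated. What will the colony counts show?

Staphylococcus epidermidis attaches to both polystyrene and titanium and forms biofilm within a day. Exchanging the broth removes most free cells, while the dense powder settles and largely stays behind. The antibiotics then kill susceptible cells, leaving tolerant ones in the biofilm. Sonication releases these survivors, and washing removes drug that would otherwise suppress their growth on the plates.

Could the powder itself kill bacteria and lower the counts? It would need to release something toxic or have a bactericidal surface. Titanium, however, is covered by a stable, nearly insoluble oxide that staphylococci readily colonize, and appreciable photocatalytic killing would require ultraviolet light. Nothing in these wells would offset a tenfold survival advantage.

The size of the difference depends on how much of the biofilm sits on the particles, because wells with powder also contain polystyrene. If the attached populations are similar in total and a fraction f is on titanium, the ratio of survivors is 10f + (1 − f). With a fifth of the cells on titanium, that is 2.8, and with half it is 5.5. Any extra biofilm supported by the added surface would widen the gap.

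The titanium wells will therefore yield more colonies than the wells without powder, by roughly severalfold, and approaching tenfold if most attached cells are on the particles. The uninoculated blanks should yield none.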